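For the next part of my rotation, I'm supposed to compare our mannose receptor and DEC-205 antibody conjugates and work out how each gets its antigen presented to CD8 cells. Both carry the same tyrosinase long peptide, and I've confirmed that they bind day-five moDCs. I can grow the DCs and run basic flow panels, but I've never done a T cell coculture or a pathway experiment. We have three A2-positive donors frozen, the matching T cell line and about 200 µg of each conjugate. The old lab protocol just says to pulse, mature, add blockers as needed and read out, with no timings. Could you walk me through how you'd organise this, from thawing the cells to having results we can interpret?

Get the coculture working with one donor before adding blockers.

- Thaw monocytes and culture for five days in GM-CSF and IL-4.
- Pulse 50,000 DCs per well with 0.1, 1 or 10 µg/ml conjugate for three hours, with and without 100 ng/ml LPS for maturation. Wash and culture overnight. Rest thawed T cells meanwhile.
- Wash, add 50,000 T cells, add brefeldin A after an hour and stain for CD8 and intracellular IFN-γ four hours later. Include unpulsed, untargeted long peptide and minimal peptide controls.
- Repeat across donors at subsaturating conjugate and peptide doses, with vehicle, epoxomicin (try 100 to 250 nM) or leupeptin (50 µM) from 30 minutes before pulsing until the final wash. Stain parallel wells for HLA-A2, since peptide controls can miss its loss.

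Epoxomicin sensitivity suggests cytosolic processing and leupeptin sensitivity endosomal processing, provided viability, surface HLA-A2 and minimal peptide responses hold. If those fall, shorten pulsing plus maturation to six hours. Assign routes separately with and without LPS, which may shift processing towards the proteasome.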